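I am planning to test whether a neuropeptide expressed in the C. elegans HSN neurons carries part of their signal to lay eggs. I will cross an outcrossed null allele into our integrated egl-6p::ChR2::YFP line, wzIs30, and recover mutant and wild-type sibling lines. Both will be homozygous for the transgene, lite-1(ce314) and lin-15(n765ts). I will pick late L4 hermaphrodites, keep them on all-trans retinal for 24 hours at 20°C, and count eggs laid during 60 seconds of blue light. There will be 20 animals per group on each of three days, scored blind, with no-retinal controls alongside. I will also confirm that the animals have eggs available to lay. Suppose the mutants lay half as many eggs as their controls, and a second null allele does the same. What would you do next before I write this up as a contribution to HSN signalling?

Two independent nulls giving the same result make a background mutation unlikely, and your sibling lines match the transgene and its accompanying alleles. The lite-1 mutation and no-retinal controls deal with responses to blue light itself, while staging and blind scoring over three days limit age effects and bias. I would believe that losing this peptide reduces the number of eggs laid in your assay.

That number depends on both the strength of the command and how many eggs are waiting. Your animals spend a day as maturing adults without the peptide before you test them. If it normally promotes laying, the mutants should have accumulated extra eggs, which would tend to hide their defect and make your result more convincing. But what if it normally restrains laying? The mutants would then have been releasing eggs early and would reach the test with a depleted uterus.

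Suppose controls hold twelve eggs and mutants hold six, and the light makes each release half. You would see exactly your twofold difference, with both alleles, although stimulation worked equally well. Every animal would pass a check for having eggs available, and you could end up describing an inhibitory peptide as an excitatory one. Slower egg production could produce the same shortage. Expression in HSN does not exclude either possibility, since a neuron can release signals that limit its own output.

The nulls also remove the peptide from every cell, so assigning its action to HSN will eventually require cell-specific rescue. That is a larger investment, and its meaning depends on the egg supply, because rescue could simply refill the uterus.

Before either test, I would change the animals you assay, because of a quirk of wzIs30 that only experiment could have revealed, and for which the evidence is still thin. When homozygous, it causes abnormal HSN development in some worms. Heterozygotes have morphologically normal HSNs and respond readily to light. How much the damage lowers egg counts is not established, but you cannot assume that mutants and siblings suffer equally. Greater susceptibility in the nulls would mimic a signalling defect with both alleles. Discarding bloated animals would be a poor remedy, since the mutation itself might cause retention.

My next experiment would use animals carrying a single copy. Cross males homozygous for both the null and wzIs30 to null hermaphrodites without the transgene, with lite-1 and lin-15 fixed in both parents. Do the same for wild type, and select YFP-positive L4s to exclude self progeny. Check HSN morphology by fluorescence in each genotype, and record each animal's egg stock before the light so that you can compare like with like. I would invest in cell-specific rescue, and draft the signalling claim, only if mutants with intact HSNs and matching stocks still lay fewer eggs.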